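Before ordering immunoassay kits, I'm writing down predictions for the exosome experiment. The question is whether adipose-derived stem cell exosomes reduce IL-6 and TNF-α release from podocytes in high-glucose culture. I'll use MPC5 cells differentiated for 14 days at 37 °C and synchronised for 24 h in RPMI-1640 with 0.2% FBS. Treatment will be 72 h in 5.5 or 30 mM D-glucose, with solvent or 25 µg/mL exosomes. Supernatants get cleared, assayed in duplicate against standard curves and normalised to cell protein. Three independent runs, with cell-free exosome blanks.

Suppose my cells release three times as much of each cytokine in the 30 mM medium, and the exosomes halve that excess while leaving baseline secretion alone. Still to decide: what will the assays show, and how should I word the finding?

Taking low glucose with solvent as 1, high glucose gives 3. The excess is 2, so halving it leaves 2, a one-third fall in total release.

The extra glucose adds about 24.5 mOsm/L, a rise of roughly 8 to 9%. Could that drive some of the secretion? It could, but the solvent and exosome wells at 30 mM share the same osmolarity, so it cannot explain the difference between them. My question is whether exosomes reduce release in this medium, and that comparison holds. I would need a matched mannitol group to claim that the induction is specific to glucose.

For both IL-6 and TNF-α, the protein-normalised values should be about 1 for low glucose with solvent, 1 for low glucose with exosomes, 3 for high glucose with solvent and 2 for high glucose with exosomes.

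I will write: "Adipose-derived stem cell exosomes reduced the increase in IL-6 and TNF-α release from MPC5 podocytes cultured in 30 mM glucose medium by about half, without altering baseline secretion."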